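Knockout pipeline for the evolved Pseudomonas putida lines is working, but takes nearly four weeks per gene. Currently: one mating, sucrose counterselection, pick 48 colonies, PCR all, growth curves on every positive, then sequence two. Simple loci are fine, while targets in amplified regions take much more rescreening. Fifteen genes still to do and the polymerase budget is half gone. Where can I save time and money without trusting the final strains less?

I'd run genes in parallel, screen in small batches and postpone growth curves until after sequencing.

1. Sort the targets using existing read depth. Run simple loci in staggered groups of four or five, and start amplified ones now.

2. Resolve two independent cointegrants per gene, so your final clones are independent.

3. Patch sucrose survivors onto the vector's antibiotic and discard resistant ones, which usually retain the backbone with inactive sacB.

4. Screen 8 to 12 sensitive colonies at simple loci. Even if only a quarter are deletions, 12 gives a 97% chance of finding at least one. Use 10 µl Taq reactions, saving proofreading enzyme for cloning.

5. For amplified targets, screen first for loss of an internal product, with a control amplicon in the same tube, since a deletion junction can coexist with intact copies. Deleting the whole array from unique flanks is quicker if you can accept losing its other genes. Otherwise, use Cas9 counterselection against the intact gene. If you delete copies individually, map which was lost before interpreting growth, as they may not be hit or expressed equally. If independent clones keep retaining the same copy, change approach rather than screening more.

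6. Sequence two clones, then run their growth curves together with the parent in one microplate. Use whole-genome sequencing for amplified targets, because array collapse can mimic a knockout phenotype.

If sucrose escape is the main delay, try salt-free LB with 10% sucrose, then switch to I-SceI resolution if it persists.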